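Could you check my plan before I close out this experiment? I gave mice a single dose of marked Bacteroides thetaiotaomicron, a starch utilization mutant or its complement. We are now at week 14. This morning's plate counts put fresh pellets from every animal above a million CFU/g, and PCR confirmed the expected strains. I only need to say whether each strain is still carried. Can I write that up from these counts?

A hasty report could mistake blank fecal plates for lost colonization, since bacteria can stay in the gut without detectable shedding. That risk arises when animals test negative, and all of yours are shedding the verified strain abundantly. Your pellets therefore establish carriage, and you can proceed without plating gut segments.

For each strain, report the fraction of positive mice, the median and range of fecal CFU/g, and the detection limit. State that all three were still carried at week 14, making no claim about their location within the gut.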